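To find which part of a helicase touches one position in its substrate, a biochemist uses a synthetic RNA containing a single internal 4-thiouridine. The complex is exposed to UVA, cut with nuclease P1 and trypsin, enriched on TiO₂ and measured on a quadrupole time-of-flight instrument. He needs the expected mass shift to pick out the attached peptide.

An internal nucleoside lies between two phosphates. Ideal P1 cleavage leaves it only the 5′ one, so crosslinking with H₂S loss gives +306.0253 Da. Keeping a second phosphate, perhaps through dinucleotide breakdown, adds 79.9663 Da and gives +385.9916 Da.

Always search both, since the heavier form can predominate and would otherwise go unnoticed. Its abundance with synthetic substrates is uncertain, so compare the counts.

Lambda phosphatase strips proteins but largely spares nucleotides. Survival after a verified treatment therefore places the extra phosphate on the nucleotide, though each site still requires supporting fragments.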